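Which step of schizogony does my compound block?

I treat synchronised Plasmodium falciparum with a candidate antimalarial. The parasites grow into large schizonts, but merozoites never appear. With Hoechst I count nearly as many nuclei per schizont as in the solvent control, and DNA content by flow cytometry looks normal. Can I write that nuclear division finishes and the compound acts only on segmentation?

Best answer: Plasmodium segregates its chromosomes inside an intact nuclear envelope, so several Hoechst spots can share one nucleus. Because the final nuclear division accompanies segmentation, your count could hide its failure.

Count nuclear bodies on Giemsa smears from the same late cultures, and report your spots separately as "Hoechst foci". Use identical bins, with a top bin that controls generally reach only through the final division. Compare treated with control within each stain. Many foci but few Giemsa nuclei suggest segregation without that division. Giemsa can merge crowded nuclei, so image the envelope before asserting either outcome.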